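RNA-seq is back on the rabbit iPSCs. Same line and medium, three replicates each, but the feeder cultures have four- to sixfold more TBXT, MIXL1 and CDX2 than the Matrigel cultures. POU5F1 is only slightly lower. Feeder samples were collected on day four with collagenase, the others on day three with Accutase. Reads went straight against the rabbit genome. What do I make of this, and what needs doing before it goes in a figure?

Most likely, a minority of cells in the feeder cultures has begun primitive streak-like differentiation. That can raise these genes severalfold from a low baseline while barely moving POU5F1. You can't attribute it to feeders yet, because the harvests differed too.

- Older, larger colonies differentiate more, so the extra day alone could explain it.
- Feeders may supply enough Wnt and Activin activity to induce these genes.
- Collagenase lifts whole colonies while Accutase collects nearly everything, so you may have sampled different populations.
- Assuming mouse feeders, their reads can map to rabbit genes and distort normalization. Fibroblasts express little of these three markers, so this matters more for the rest of your gene list.

Start by realigning all six samples to a combined rabbit and mouse reference, keeping unambiguous rabbit reads, and rerunning DESeq2 or edgeR. Check the mouse fraction, replicate agreement and absolute counts, since fivefold over almost nothing means little. Higher EOMES, WNT3, AXIN2 and LEF1 would support a Wnt-driven streak program.

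If the difference survives, grow three independent passages in both conditions at matched density and harvest on days three and four, all with Accutase. Deplete feeders by settling on gelatin for 30 to 45 minutes, treating the Matrigel cells identically. Rabbit-specific qPCR with a feeder-only control will show whether expression follows day or substrate before you pay for more sequencing. If it follows substrate, feeder-conditioned medium on Matrigel tests for a secreted signal. Feeders can increase the need for Wnt inhibition in bovine ESCs, but this varies between labs and may not hold in rabbit, so check by running the conditioned medium with and without 2.5 µM IWR-1.

Fix spare wells and costain for TBXT and OCT4 or SOX2, which distinguishes differentiating patches from a shift across all cells.

For the figure, use the matched comparison with individual replicates and the staining. If you can't repeat it, show the reanalyzed data as a comparison of two culture and harvest protocols, with both differences stated in the legend.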